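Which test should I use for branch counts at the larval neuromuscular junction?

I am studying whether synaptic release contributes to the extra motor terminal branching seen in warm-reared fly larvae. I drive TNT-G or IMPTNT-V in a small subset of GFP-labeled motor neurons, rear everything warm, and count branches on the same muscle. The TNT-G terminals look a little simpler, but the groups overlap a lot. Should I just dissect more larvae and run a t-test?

Best answer: Your numbers come from terminals shaped by both warm rearing and an expressed protein, and that includes your controls. IMPTNT-V can have a slight branching effect of its own and may not be completely dead. If it also simplifies terminals, it narrows the gap you are testing. Extra dissections would only measure that narrowed gap more precisely.

Spend the effort on a new round that includes driver-plus-GFP larvae with neither transgene, in the same background and incubator. Keep IMPTNT-V, since it controls for transgene expression. Then estimate all three pairwise differences with confidence intervals.

Look first at IMPTNT-V minus GFP-only. Unless that interval rules out a biologically relevant shift, don't assume the control is neutral. TNT-G minus GFP-only is the full change. TNT-G minus IMPTNT-V is what remains after the control's shift is subtracted, so a control moving a quarter as far would conceal a quarter of it.

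The published support is slim, from just one interneuron type, and offers no correction factor. Your added larvae will show whether it matters at this synapse.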